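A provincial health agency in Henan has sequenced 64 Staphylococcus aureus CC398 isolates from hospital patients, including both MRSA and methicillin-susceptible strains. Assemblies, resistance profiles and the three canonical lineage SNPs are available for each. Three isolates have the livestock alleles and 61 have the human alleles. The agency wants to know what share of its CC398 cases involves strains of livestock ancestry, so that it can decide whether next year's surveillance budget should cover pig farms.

**Question 1. What is the usual calculation, and what is wrong with it here?**

One would divide 3 by 64 and report about 5%. However, the SNPs recognise only the classic livestock lineage prevalent in Europe and North America. China has a separate animal-adapted clade, including pig MRSA, that carries the human alleles. Any of the other 61 isolates could belong to it, so 5% is a minimum. Splitting a genome tree into two groups repeats the error.

**Question 2. How should the isolates be assigned?**

First, build a recombination-masked core-genome tree with international references and Chinese animal, farm worker and patient genomes. The animal genomes matter most, because without them the regional clade looks like another branch of patient isolates. Include methicillin-susceptible ones, which form most of it.

Next, use the SNPs to locate the classic clade, and map host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak throughout. Assign by supported clade:

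- Classic livestock isolates have livestock alleles and usually tet(M).
- Regional livestock isolates have human alleles, group with animal isolates and lack a complete immune evasion cluster. Finding tet(L), often with erm(B) and aac(6')-aph(2''), adds support.
- Human-associated isolates have human alleles, group with human isolates and generally retain immune evasion genes.
- Other placements remain unresolved.

Finally, derive local markers from contemporaneous farm and hospital collections, keeping genes found in at least 70% of both isolates and sequence types in one setting and under 30% of both in the other. Confirm that hosts and several genes agree across each clade.

**Question 3. What should the agency receive?**

Report (classic + regional livestock isolates) / 64, listing unresolved isolates separately. This measures ancestry and does not prove animal exposure. The regional clade's frequency is poorly known, so no borrowed correction factor can replace placing these genomes.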